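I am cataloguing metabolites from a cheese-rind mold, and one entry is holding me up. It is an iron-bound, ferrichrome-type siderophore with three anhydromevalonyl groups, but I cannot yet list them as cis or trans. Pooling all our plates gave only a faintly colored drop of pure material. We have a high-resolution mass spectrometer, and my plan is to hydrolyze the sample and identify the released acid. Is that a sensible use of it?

Hold off on hydrolysis. Strip the iron from an aliquot with 8-hydroxyquinoline, desalt, and run MS/MS on the metal-free [M+H]⁺ ion. This matters because bound iron makes both geometries fragment similarly. Prominent loss of 130.074 Da, an internal hydroxyornithine leaving without any acyl group, indicates trans. A simple ladder of up to three 112.052 Da acyl losses indicates cis. Do not count a small 130.063 Da loss, which is acyl plus water, as evidence for trans. Validation is limited, so compare with authentic compounds if neither pattern dominates.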